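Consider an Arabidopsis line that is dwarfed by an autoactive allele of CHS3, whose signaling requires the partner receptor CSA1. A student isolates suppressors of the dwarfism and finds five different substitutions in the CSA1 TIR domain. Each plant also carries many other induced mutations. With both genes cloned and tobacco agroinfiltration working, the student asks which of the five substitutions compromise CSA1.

Assay every substitution twice, once in an autoactive TIR fragment expressed alone and once in the complete receptor with its autoactive partner. The complete pair seems the more natural test, but when overexpressed it can kill leaf tissue despite a damaged TIR domain. Why this happens is unresolved.

Begin by identifying a tagged wild-type CSA1 fragment that dependably causes death, since the approach cannot work without one. It must span all five positions. Place mutant fragments, the wild-type fragment and GFP on the same leaf, and read the patches at roughly three days. Run the complete pairs in parallel, and collect tissue from both assays for immunoblotting while it is still intact.

Among normally accumulating proteins, repeated failure in both assays gives the strongest evidence of damage, but failure in just one is sufficient. A variant that fails only as a fragment therefore stays on the list of impaired alleles.

Support for this rule comes from a different receptor and is limited. A known neutral substitution and genetic crosses will help show whether the fragment is oversensitive.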